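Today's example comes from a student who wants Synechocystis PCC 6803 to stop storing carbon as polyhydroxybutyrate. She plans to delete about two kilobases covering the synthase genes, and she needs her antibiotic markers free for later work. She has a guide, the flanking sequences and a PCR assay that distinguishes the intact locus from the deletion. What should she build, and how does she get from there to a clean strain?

She needs one replicative plasmid with inducible Cas9, and her biggest decision is how to express it. You know that leaky Cas9 kills transformants, so you may want the weakest expression available. But remember that this cell holds roughly twenty chromosomes. Too little induced Cas9 leaves wild-type copies behind, which is why PconII designs tend to disappoint. Nor does weak mean tight: riboswitch C gives little output and still leaks.

So she pairs a strong promoter with a tight switch. She assembles Ptrc, its 5′ untranslated region, the constant region, theophylline riboswitch B and untagged Cas9, in that order. She needs neither LacI nor IPTG. The evidence covers few loci and doesn't separate promoter from leader, so she copies both and checks the outcome herself.

Next she adds her guide and a donor with arms of about 350 base pairs. She also adds nickel-inducible PnrsB driving MazF, with an LVA degradation tag to limit premature toxicity. The chromosome supplies the nickel regulators. Without this cassette, her RSF1010 plasmid would linger even without selection.

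She selects transformants without inducer, beside a control lacking Cas9 expression. She suspends three fresh colonies separately to an OD730 of 0.2 and plates fivefold dilutions with and without 0.25 millimolar theophylline. More inducer tends only to cost survivors.

What should she see? She wants plentiful transformants, heavy killing on induction and edited survivors. Few transformants suggest leak, while little killing suggests weak cutting or escape mutations. Her first remedy is a new guide. To compare designs, she multiplies the fraction surviving by the fraction of survivors edited.

After ten to fourteen days, she screens green, unbleached colonies for loss of the wild-type allele and restreaks mixed ones on inducer. With a deletion this large, perhaps half will be edited. Finally, she plates on nickel and tests several colonies, since only around half will have lost the plasmid.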